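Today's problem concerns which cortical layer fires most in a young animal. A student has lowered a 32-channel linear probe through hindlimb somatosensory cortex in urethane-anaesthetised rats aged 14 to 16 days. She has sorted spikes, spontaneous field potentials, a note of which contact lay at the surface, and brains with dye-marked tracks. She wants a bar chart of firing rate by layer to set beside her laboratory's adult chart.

Every bar in that chart depends on the layer labels, so let us begin there. You might find where the slow waves flip and call that layers II–III. In an adult you would be right: they flip sharply near 400 µm and are most negative in layer V.

In her pups, though, the flip is gradual and lies around 750–900 µm, in layers IV–V. The greatest negativity is in layer VI. Use the adult rule and you will credit middle-layer neurons to the upper layers, and layer VI neurons to layer V.

Could you scale for a smaller brain? That predicts a shallower flip, which is the wrong direction. The layers already have roughly adult thickness. What is immature is the middle-layer synaptic current. A layer VI generator dominates, and its passive return currents keep the upper cortex positive.

So here is what she should do. First, she confirms that the probe spanned the cortex and that the reference was distant, such as a neck wire. Second, she expresses every contact as depth below the pia. Third, she filters at 0.5–3 Hz, squares and averages the voltage, and finds the trough, checking that simultaneous waves have opposite signs across it. She notes the median depth and spread across pups.

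Fourth, and this matters most, she takes the layers from her tracks. She divides each histological depth by the shrinkage factor, the square root of processed section area over original area. Only after that calibration can the flip serve as a marker at this age.

Fifth, for unclear profiles, she computes current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing, expecting mainly deep sinks. Now she can group her neurons and average their rates.

Remember that some pups barely show a flip. The evidence for these depths is thin, and her own histology is the check.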